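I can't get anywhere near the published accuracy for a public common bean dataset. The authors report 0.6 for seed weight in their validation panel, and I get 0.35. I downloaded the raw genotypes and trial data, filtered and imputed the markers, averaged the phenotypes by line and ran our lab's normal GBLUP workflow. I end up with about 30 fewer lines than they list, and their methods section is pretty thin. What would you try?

I would first check that you are calculating the same number on the same validation lines. In common bean, the biggest trap is gene pool: Andean lines generally have much larger seeds than Mesoamerican ones, so a correlation across both can be far higher than one within either. If your workflow fits principal components or population groups as fixed effects, or reports within-group accuracy, try plain GBLUP with only a mean, using their training and validation split. If the validation panel is a population absent from training, those fixed effects can also hurt the ranking within it by removing useful signal or extrapolating badly. That varies between datasets, so compare within-group accuracy with and without them. Also see whether they divided the correlation by the square root of heritability. That alone would require a heritability near 0.34, which is low for seed weight, but it could explain part of the gap.

Next, find those 30 lines by counting what remains after each step. Losses at the merge usually come from spaces, leading zeros or synonyms in names, while losses at filtering suggest stricter thresholds than theirs. Plot them on a PCA and check their seed weights, since losing one extreme group could cost a lot of accuracy. Confirm that genotype and phenotype rows still match by ID, too.

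Then replace the raw averages, which are misleading if lines were grown in different trials. Fit line as fixed, with trial and block effects, and use the adjusted means. Plot each trial beforehand to catch mixed units, such as 100-seed and 1,000-seed weight, or missing values entered as zero.

I'd leave markers until last, since modest filtering changes rarely move GBLUP this much. A minor allele frequency cutoff of 0.05, up to 20% missing calls and Beagle imputation are a reasonable start. If the authors deposited processed genotypes or adjusted phenotypes, swapping these in one at a time is the quickest way to locate the difference.

If you are still short, ask them for their line list, split and script. Meanwhile, run about 50 random splits with their validation size to see whether 0.6 falls within the ordinary spread.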